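Once the tag keeping a protein soluble has been cut off, a biochemist expects any droplets to appear promptly. A clear tube seems to mean that the protein cannot condense. But weakly interacting variants may take half a day, probably because the first tiny clusters form slowly.

An electrophysiologist likewise expects frog eggs to display a channel within a few days of receiving its RNA. Polycystin-2 takes about a week to give currents, possibly through slow accumulation at the surface. The mechanisms need not match. Each observer has used a fast case to decide when to give up on a slow one.

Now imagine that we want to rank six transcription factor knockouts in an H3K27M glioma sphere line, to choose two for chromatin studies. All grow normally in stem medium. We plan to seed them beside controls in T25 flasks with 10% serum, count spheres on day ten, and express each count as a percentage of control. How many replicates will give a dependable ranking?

Ask first whether our reference will have responded by then, because no amount of replication measures an event that is still to come. The control flask is our clear tube, our silent egg. Its cells attach, endure two to three weeks of increased death, and only then may produce spheres again. On day ten we would divide by nearly nothing, and might drop the most important factor.

So seed a million cells per flask, and move the count to weeks four to five, letting a control pilot fix the day. Start with three independent experiments, counting floating spheres in ten random fields per flask. For the chromatin work, harvest spheres and adherent cells separately, since adherent controls can silence a factor and resemble its knockout.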